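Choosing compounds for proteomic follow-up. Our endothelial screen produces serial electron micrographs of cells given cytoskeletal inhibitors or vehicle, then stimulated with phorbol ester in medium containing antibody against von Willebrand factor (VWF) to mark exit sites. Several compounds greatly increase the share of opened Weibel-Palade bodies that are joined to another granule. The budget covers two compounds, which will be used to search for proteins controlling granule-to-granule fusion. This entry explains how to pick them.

Do not rank compounds on the screen values. Antibody traps emerging VWF, so the top hits may simply be compounds that also slow its release. Cytochalasin E illustrates the risk. Alone, it keeps fused granules open for minutes without raising cumulative fusion, yet with antibody roughly half of events can become cumulative, against a usual tenth.

1. Retest each hit and vehicle both with and without antibody during stimulation. A normal-looking vehicle in the screen is no safeguard, because antibody does little alone.
2. Fix, then label external VWF with antibody and 10 nm gold without permeabilising. This marks fused granules without disturbing secretion.
3. In serial sections, calculate the fraction of fused granules clearly touching another granule.
4. Rank on compound minus vehicle without antibody, since this is the compound's own effect. Subtract that from the corresponding difference with antibody to obtain the interaction. Drop hits that show only an interaction.
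5. Count clathrin-coated buds connected to each fused granule in at least one section, omitting uncoated tubules. Retained cargo probably stalls membrane retrieval, and extra buds can reflect slow scission.
6. Run 25 µM Dynasore, added 15 minutes beforehand, and separately AP-2 depletion, as references for failed retrieval. Confirm that transferrin uptake is blocked. Both should raise cumulative fusion. Compare fractions, because AP-2 depletion increases granule number.
7. Image fluorescent VWF live without antibody to confirm that granules fuse in sequence, since contact is only a proxy. Expect lower values, as emptied granules disappear.

Send forward only compounds that work without antibody, even if that leaves none. Those may still act by impairing release or retrieval, so interpret the proteomics accordingly. The rough figures above rest on limited evidence from one cell type and stimulus, so rely on your own controls.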